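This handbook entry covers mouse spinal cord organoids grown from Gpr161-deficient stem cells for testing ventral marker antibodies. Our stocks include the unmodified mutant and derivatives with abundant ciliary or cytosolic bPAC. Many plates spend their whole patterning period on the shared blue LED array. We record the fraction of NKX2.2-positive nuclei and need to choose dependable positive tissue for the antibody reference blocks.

1. Make the blocks from the mutant without bPAC. Do not substitute lit cytosolic cultures, because prolonged cAMP production outside cilia can also suppress ventral fate. A good antibody could then appear to fail.

2. Label both lit bPAC lines as potentially dorsalised. This precaution comes from limited evidence in human forebrain organoids, and mouse spinal tissue may behave differently.

3. Try continuous 500 nM forskolin on spare mutants. If global cAMP elevation reduces NKX2.2, plan for the cytosolic cyclase to do so too.

4. Keep dark stocks as F198Y variants, handle them under 660 nm light and compare them with the parent. Wild-type bPAC can shift fate without illumination.

5. Use an established antibody to measure dark minus lit ventral fraction for each line, including the parent. Compare the changes with confidence intervals to separate cyclase effects from light effects.

6. Accept lit cytosolic tissue only after siblings prove to remain ventral at the same expression, light dose and duration, since specificity under brief stimulation may not persist.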